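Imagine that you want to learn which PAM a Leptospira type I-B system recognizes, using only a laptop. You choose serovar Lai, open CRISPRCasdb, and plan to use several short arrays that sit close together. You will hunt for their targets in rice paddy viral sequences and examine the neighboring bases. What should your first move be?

Repeats stay nearly constant along an array, while spacers vary. So when different spacers all carry the same block at one end, you should look hard at where the line was drawn. In these Lai arrays, the database draws it about eight bases inside the repeat. It does so across the cluster, which is why agreement between neighbors proves nothing.

Think about what that does to your hunt. Demand a full-length match, and you are asking a virus to contain a piece of the bacterial repeat. If that piece is on the PAM side, you also start reading the flank beyond the motif. A local aligner may rescue you by clipping it.

Your first move, then, is to collect distinct spacers from one repeat family, face them the same way, and stack them by each end. See whether a shared block completes a characterized relative's repeat, trying both strands. We advise putting it back because that rebuilds the repeat, with no head-to-head evidence yet of better searches. Move the block, extend the one outer repeat left short, and then search and read flanks from the corrected ends.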